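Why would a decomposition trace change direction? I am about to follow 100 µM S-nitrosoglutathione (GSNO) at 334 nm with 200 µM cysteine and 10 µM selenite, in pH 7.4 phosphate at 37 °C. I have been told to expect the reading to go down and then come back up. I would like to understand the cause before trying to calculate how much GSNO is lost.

The fall reflects GSNO decomposition, and the rise comes from secondary products that absorb across roughly 250–600 nm. Cysteine and selenite form absorbing products even without GSNO, but which products cause the rebound is unknown. At your dose, expect a trough near five minutes and a plateau by about fifteen. Using the plateau underestimates the loss.

Background corrections will not rescue that reading. The signal persists after subtracting A500, and its size has to be measured for each mixture. Run controls omitting selenite and omitting GSNO, but do not assume the latter can be subtracted, because GSNO may affect product formation.

Take a spectrum of GSNO alone, add selenite and then cysteine, and scan twice a minute for half an hour. Divide the greatest drop in A334 − A500 by its initial value. At 10 µM, quote this as a lower bound with its time, since products may contribute even at the trough. To measure the extent itself, switch to 0.5–3 µM selenite, expect a slower reaction, and report the result for that dose.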